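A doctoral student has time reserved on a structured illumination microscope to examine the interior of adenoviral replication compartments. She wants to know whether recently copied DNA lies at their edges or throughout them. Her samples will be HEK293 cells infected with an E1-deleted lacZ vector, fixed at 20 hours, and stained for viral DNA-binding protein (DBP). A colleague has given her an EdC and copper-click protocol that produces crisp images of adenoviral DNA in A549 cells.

**1. What should she expect from the borrowed protocol?**

She should expect clear DBP compartments with almost no DNA signal. EdC works in A549 cells but does not usefully label adenoviral genomes in HEK293 or HER911 cells, despite ongoing replication. Neither finer resolution nor fresher click reagents can compensate. Kinase selectivity is a suggested explanation that remains unconfirmed.

**2. What should she do instead?**

She must change both the nucleoside and the probe. She should feed the cells 50 µM 5-vinyl-2′-deoxyuridine (VdU) for the last 4 hours, then fix, quench, permeabilize, and immunostain DBP in red or far-red. Next comes fresh acridine orange–6-methyl-tetrazine, 50 µM in PBS, for 4 hours at 37°C. This probe intercalates and so reacts rapidly with VdU in DNA, which ordinary tetrazine dyes fail to reveal.

**3. How can she tell that the pattern represents new viral DNA?**

Before her session, she should confirm on a routine microscope that the signal belongs to DBP compartments. It must also exceed that in infected, probe-treated cells that never received VdU.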